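An Arabidopsis seedling with extra thiamin genes can be rich in free thiamin while its transcript levels look ordinary. The primers detect native and added copies together, and the native ones are probably turned down. Screening on any such sum risks discarding real successes.

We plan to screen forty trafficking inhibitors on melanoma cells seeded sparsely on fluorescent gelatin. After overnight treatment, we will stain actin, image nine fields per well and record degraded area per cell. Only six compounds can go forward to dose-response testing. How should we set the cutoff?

Any cutoff here acts on a sum, so a selective effect will rank too low.

- The added copies match degradation away from cells, which may respond strongly.
- The native copies match degradation beneath cells, which need only stay steady to dilute that response.
- The discarded plant matches a good inhibitor of protease release.

Distant degradation probably reflects protease on secreted vesicles and can change far more than local degradation. Make two rankings before choosing any cutoff. Using an actin mask, rank by underlying spots per degrading cell and by outside spots per cell-free area, and take candidates from both lists. Check that cell densities remain comparable. A drug that slows cells could also reduce their footprints, so track treated and control cells on the same gelatin before attributing a hit to secretion.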